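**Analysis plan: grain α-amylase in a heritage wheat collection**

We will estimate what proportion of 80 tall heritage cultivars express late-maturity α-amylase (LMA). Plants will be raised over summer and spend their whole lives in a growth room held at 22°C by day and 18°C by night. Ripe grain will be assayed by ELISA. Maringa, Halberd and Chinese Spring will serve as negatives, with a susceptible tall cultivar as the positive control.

**Choice of reference.** These three negatives can express LMA when summer glasshouse growth is interrupted by a cool shock. A cutoff derived from them then rises and may pass susceptible lines. The effect is established at one site, with inconsistent results among laboratories, so a shocked summer screen needs its own comparison of treated and untreated controls.

Our plants will experience one temperature program throughout, so there is no shock to respond to. All entries are also tall, and susceptible tall wheats express LMA without induction while the resistant standards remain low. The conventional analysis therefore applies.

**Procedure.**

1. We will randomize four pots of each cultivar and control within the room, record flowering dates and treat the pot as the unit of replication.

2. We will harvest at ripeness and inspect the grain. Sprouted samples will be excluded, because germination also produces α-amylase.

3. Samples will be milled and extracted identically, then assayed in duplicate. Every plate will carry blanks and all four controls.

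4. We will subtract the blank, average the duplicate wells and calculate each cultivar's mean across pots.

5. We will accept the run if the negatives are low and the susceptible cultivar is clearly high. High negatives will prompt a search for hidden sprouting, other stress or assay background. A low positive control will require a repeat.

6. We will calculate the cutoff from the three negatives using the laboratory's usual rule, fixed before any plates are read.

7. We will divide the number of cultivars above the cutoff by the number with usable readings.

**Reporting.** We will present that proportion alongside the growing conditions, control readings and variation among pots. Every cultivar above the cutoff set by Maringa, Halberd and Chinese Spring will be classed as expressing LMA.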